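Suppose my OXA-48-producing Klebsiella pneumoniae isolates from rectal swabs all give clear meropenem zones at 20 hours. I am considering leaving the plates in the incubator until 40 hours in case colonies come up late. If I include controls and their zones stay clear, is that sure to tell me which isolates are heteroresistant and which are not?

Keep the plates to 40 hours, and follow up whatever grows. Colonies of these producers can first become visible during that second day, and stopping overnight scores such isolates as negative. But no, the longer incubation is not sure to settle heteroresistance in either direction.

A zone that stays clear does not exclude it, and nobody has established that 40 hours is always long enough. Colonies do not prove it either. Their growth depends on avibactam-sensitive beta-lactamase activity, but they could be a small resistant population or ordinary survivors taking advantage of locally depleted drug. Clear controls argue against meropenem merely decaying by itself. They cannot show that your isolate left it intact.

Here is how to run it.

1. Test on Mueller–Hinton agar at 37 °C with 10 µg meropenem disks and a susceptible control strain. An optional second control is 10 µg meropenem combined with 5 µg avibactam, although other carbapenemases can allow colonies around that disk.
2. Take diameters at the standard time, and issue routine susceptibility and carbapenemase results as normal.
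3. At 20 hours, photograph the zones and log the clear ones as undetermined. You can stop for any isolate with no zone, which is resistant, or any pure culture with obvious colonies inside, which is screen-positive.
4. Continue incubating the remaining plates and controls for another 20 hours.
5. Inspect the susceptible control, and rerun the test if its zone contains growth.
6. Log in-zone colonies as presumptively positive, with their time of appearance, and unchanged clear zones as screen-negative.
7. Check the colonies' species, then measure their MICs against the parent's without delay.

If the MICs match, drug depletion or unstable resistance may be responsible, so describe the finding as late growth until population analysis profiling is complete. If the colonies' MICs are clearly higher, conclude that the result supports heteroresistance.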